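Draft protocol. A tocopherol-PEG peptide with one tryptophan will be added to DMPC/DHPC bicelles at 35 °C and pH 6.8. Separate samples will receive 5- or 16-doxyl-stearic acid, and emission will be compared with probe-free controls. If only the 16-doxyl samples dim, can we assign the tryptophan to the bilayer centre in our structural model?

Comments. This assignment assumes that a freely swinging label stays put. A label that roams reports on everything it approaches, including things well outside its nominal layer.

In vesicles, an anchored peptide's exposed tryptophan can respond to 16-doxyl alone, probably because that group curls up to the surface. In bicelles this is only a suspicion, but the chain is still flexible, and your model could end up much too deep. Amend the protocol as follows.

1. Derive no depth from 16-doxyl-only quenching, and verify that both probes incorporate.
2. Titrate acrylamide with and without bicelles, exciting at 290 nm and including untagged peptide.
3. Check whether bicelles make the emission bluer and brighter.
4. Confirm binding separately, for example by diffusion NMR.
5. Model burial only if strong acrylamide protection and spectral changes agree. If bound peptide remains accessible, put its tryptophan at the surface.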